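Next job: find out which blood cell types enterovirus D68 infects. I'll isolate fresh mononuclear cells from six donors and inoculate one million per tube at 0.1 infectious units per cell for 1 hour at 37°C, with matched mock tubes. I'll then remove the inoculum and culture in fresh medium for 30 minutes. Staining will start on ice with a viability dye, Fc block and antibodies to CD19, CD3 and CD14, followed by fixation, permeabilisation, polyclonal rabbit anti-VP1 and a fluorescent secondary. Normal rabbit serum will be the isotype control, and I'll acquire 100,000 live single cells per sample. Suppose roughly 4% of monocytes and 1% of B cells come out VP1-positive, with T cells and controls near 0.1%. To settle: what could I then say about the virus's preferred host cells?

If I imagine naming monocytes as the preferred host and being wrong, despite clean controls, I have to ask where else their VP1 could have come from. Mock tubes contain no virus, and normal rabbit serum only reports nonspecific staining. Neither can distinguish newly made capsid from capsid that I added.

That sends me to the clock. The cells are harvested 90 minutes after first meeting virus, whereas an enterovirus needs roughly three to six hours to build up readily detectable new capsid protein. Almost any real VP1 signal at this point must therefore be inoculum, stuck to the surface or taken inside. Fc block at staining does nothing to undo that uptake.

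Could so small a dose be visible? A dose of 0.1 infectious units per cell sounds low, but stocks commonly contain hundreds or more particles per infectious unit, plus empty capsids and antigen-bearing debris. That gives me roughly tens of particles per cell or more, each with 60 copies of VP1, and monocytes can collect far more than their share. Monocytes first, B cells second and T cells last is just the order I would expect from scavenging and binding alone. This could account for the whole result.

So I could say only that monocytes, and to a lesser extent B cells, bind or take up viral material more readily than T cells. I could not name a preferred host, or even say that any cell was infected. I would keep 90 minutes as the input baseline, wash thoroughly, and add samples at about 6, 12 and 24 hours alongside matched UV-inactivated virus. Infection should show as VP1 rising above both references, supported by double-stranded RNA or a nonstructural protein. Rising infectious titres from sorted populations would then show which cells actually produce virus.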